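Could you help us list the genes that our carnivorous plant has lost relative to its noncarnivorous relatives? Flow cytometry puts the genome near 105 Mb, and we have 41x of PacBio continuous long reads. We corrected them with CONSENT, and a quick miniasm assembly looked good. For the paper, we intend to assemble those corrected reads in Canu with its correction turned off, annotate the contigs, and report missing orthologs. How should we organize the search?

Change the assembly step first, because unassembled sequence looks just like gene loss. When CONSENT stands in for Canu's correction, around a third of a genome this large can go missing, and contiguity can drop by well over tenfold. Your good miniasm draft does not show that Canu will tolerate those reads.

1. Start Canu from the uncorrected reads, with every stage enabled.
2. Make a second miniasm assembly from uncorrected reads and polish it. Compare it with your first, since correcting beforehand can shorten miniasm's contigs as well.
3. For each candidate, sum all contigs, then only those above 50 kb. Both totals should approach 105 Mb. Choose on these totals, contiguity and base accuracy, and accept miniasm if it wins. The warning rests on little real data, which makes your own comparison important.
4. Polish the chosen assembly as needed before annotation, because residual insertions and deletions can mimic broken genes.
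5. Search for orthologs, and confirm each apparent loss by examining its flanking region and searching the raw reads for the gene.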